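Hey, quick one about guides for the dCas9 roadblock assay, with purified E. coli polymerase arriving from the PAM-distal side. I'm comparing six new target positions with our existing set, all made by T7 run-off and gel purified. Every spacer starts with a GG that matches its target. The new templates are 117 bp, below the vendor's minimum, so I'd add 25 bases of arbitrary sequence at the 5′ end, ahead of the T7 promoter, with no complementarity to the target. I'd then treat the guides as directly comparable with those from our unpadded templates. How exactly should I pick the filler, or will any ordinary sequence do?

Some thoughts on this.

What matters for the roadblock is the RNA that ends up in dCas9, so the first thing to settle is whether the filler can get into it. Extra bases on a guide's 5′ end could matter here, since that end lies at the PAM-distal edge where your polymerase arrives. But T7 polymerase starts downstream of its promoter, and your filler is upstream, so it isn't transcribed. With the promoter and start unchanged, each guide should begin at the same GG, which matches its target and leaves no unpaired overhang. The run-off end is also unchanged.

Could the padding act indirectly? Upstream DNA can affect promoter binding and yield, particularly if your old templates begin right at the promoter's edge. That changes how much RNA you make, which drops out when you load equal amounts of purified guide. The usual heterogeneity at T7 transcript ends depends mainly on the initial transcribed sequence and the run-off end, so I wouldn't expect padding to add any. Template carryover should be small after gel purification, and the filler has no complementarity to your target anyway.

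That leaves the filler accidentally supplying a second T7 promoter or making the DNA awkward to synthesize, both very unlikely with 25 ordinary bases. I don't see a credible route from this padding to altered roadblock strength.

Any ordinary sequence will do, and I'm confident you can treat the guides as directly comparable. Pick one 25-base sequence with roughly balanced GC content and no long single-base runs, strong hairpin or resemblance to the T7 promoter, put it on all six templates, and go ahead as usual.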